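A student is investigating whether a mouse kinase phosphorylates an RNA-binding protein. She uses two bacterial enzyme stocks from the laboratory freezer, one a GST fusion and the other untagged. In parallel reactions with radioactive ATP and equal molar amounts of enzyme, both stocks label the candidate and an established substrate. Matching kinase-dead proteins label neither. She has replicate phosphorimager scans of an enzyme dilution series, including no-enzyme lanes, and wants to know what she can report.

**1. Most people would first check the controls and then credit the kinase with the labelling. Is that sound here?**

Yes. That reasoning falls short when all the evidence comes from a GST fusion, because a fusion preparation can phosphorylate a protein that the kinase alone leaves unlabelled. The established substrate can still behave normally, and a dead mutant loses genuine and tag-enabled activity together. In that situation, one cleaves or swaps the tag and retests both substrates. This student's untagged stock already labels the candidate under the same conditions, so the activity cannot require GST. She needs no cleavage experiment.

**2. How should she turn the scans into a result?**

She should first identify each substrate band by size, keeping it separate from any band due to the kinase labelling itself. Next, she should measure the bands on unsaturated scans and subtract the matching no-enzyme backgrounds. Plotting the corrected signals against enzyme concentration shows where both responses are linear. Within that range, using equal substrate molarities, reaction times and exposures, she calculates:

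Relative labelling = corrected candidate signal / corrected established-substrate signal.

She should do this for each replicate with the untagged enzyme, then give the mean and spread. The number matters because a long exposure can make even a very slow reaction look impressive.

**3. What conclusion can go in her report?**

She can state that the kinase directly phosphorylates the RNA-binding protein in vitro, and give its efficiency relative to the established substrate under her conditions. The figure should identify the enzyme used and include the kinase-dead lanes. She need not add a caveat about tag dependence. Her claim should stop at purified proteins, because these reactions do not show that the two meet in a mouse cell or that the phosphate has a function there.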